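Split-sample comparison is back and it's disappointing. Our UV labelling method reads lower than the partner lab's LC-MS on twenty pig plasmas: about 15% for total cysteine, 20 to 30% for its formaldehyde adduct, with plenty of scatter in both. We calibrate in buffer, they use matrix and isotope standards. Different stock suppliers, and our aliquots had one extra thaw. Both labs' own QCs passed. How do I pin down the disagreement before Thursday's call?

My best bet is calibration, through buffer standards overstating your recovery from plasma or the stocks differing. A stock error wouldn't cause scatter, though, so variable recovery or handling probably contributes. Each lab's QCs can pass while sharing its calibrators' bias.

Today, plot percentage difference against concentration and run order, and see whether the two analytes' differences track together, which would suggest a shared preparation or aliquot problem. Ask the partner for their stocks, then test in this order:

- Run standard additions in three to six plasmas, including the best and worst matches, at about 0, 0.5, 1 and 2 times endogenous levels. Slopes below the buffer slope call for matrix calibration. Varying slopes call for better extraction or an internal standard. Spike with cystine so you test reduction too.
- Measure both labs' stocks in one run, checking cysteine with Ellman's reagent and confirming salt and hydrate corrections. If they differ, share one calibrator.
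- Give paired aliquots one versus two thaws. Total cysteine should be fairly robust, but the adduct could shift. If it does, match handling.

Compare protocols too, since labelling can pull the reversible adduct apart, while stray formaldehyde can create it in either lab. If your label targets sulfur, the adduct's ring might also slow labelling, though that wouldn't explain the cysteine gap. To check, reinject one room-temperature extract over several hours, and if the peak grows, hold samples and standards until it plateaus.

On Thursday, bring the plots and slopes. If the gap remains, propose a blinded exchange with common calibrators, matched thaws and duplicates, without applying a correction factor meanwhile.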